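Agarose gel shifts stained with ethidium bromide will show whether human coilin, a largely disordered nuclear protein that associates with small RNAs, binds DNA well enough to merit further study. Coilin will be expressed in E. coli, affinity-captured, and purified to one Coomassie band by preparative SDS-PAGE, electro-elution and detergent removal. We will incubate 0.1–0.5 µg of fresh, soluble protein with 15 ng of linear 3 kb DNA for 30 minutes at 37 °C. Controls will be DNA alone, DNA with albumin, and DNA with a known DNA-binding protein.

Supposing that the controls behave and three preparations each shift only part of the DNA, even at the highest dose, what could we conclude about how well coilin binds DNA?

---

A partial shift could simply mean too little protein, so the amounts come first. Coilin is about 63 kDa, making 0.5 µg roughly 8 pmol, while 15 ng of 3 kb DNA is about 8 fmol. That gives a thousand proteins per DNA molecule, or one per three base pairs. There is enough to coat the DNA, provided that most of the protein is available to bind.

Unlike the control proteins, though, this coilin will have been through denaturation and electro-elution. A largely disordered protein has little fold to lose, and it is fresh, soluble and cleared of detergent, so misfolding is a lesser worry. Complexes could also separate during electrophoresis, but long DNA offers many sites for rebinding, and rapid loss would at least reflect the interaction itself.

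What troubles me more is what comes along with the coilin. A protein that associates with RNA meets abundant bacterial RNA in the lysate and can carry it through affinity capture. SDS should break those complexes, but RNA also runs towards the anode, and fragments of assorted lengths can lie within the excised slice. They would be electro-eluted with the protein and could rebind once the detergent is gone. Coomassie would not reveal them. Just 3% RNA by mass in the top dose is 15 ng, equal to all the test DNA, and it could occupy the best binding sites first. Adding more protein adds more competitor, three preparations would repeat the contamination, and none of the controls would register it.

I would conclude only that these preparations have some DNA-binding activity. A partial shift would not establish that coilin binds weakly, because I see a substantial, though unproven, risk that bacterial RNA masks stronger binding. Before judging its merit, I would check the preparations for nucleic acid by their 260/280 nm absorbance ratio, and repeat the titration with and without DNase-free RNase pretreatment, including a lane of DNA with RNase alone.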